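Can a comparison be unfair when everything is treated identically? Gait researchers meet this when measuring how quickly similar strides drift apart. The drift levels off sooner in vertical force than in forward pressure position, so one fitting window takes in the plateau of the first, or only part of the rise of the second. Whenever things have different natural ranges, a common setting suits some better than others. That brings me to your plan.

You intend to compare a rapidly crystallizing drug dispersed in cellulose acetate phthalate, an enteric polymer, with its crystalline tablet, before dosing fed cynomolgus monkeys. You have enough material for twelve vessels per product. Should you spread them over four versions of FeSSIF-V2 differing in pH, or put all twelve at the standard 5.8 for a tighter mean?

Your tablets are the two signals, and pH is the window. The crystals may hardly notice it, but an enteric carrier stops dissolving as acidity rises. Unlike a window, though, intestinal pH isn't yours to adjust, and in these animals it reportedly runs from about 5 to 6 after food. Twelve replicates at 5.8 could give you a very precise overestimate.

Dispersions in HPMCAS-HF can release well at 5.8 and collapse at 5.0–5.5, probably because the drug crystallizes while the polymer remains undissolved. For your polymer I only suspect this, so spread the vessels and find out. Use triplicates at pH 5.0, 5.5, 5.8 and 6.0, for five hours at 75 rpm. Load at least twice crystalline solubility, and take the leftover solids for X-ray diffraction. If the acidic runs never supersaturate and the matrix holds crystals, go into the animal study prepared for lower, much later exposure.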